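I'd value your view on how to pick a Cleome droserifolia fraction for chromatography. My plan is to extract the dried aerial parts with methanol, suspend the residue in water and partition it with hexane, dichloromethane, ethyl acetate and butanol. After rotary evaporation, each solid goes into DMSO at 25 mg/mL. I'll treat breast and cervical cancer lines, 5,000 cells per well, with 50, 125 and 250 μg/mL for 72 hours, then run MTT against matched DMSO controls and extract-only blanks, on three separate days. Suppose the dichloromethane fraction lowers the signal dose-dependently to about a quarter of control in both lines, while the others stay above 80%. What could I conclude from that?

MTT screening grew up around soluble, defined compounds, so I am relying on a crude fraction not carrying toxic solvent or producing colour of its own.

Leftover dichloromethane is my first thought, since sticky residues can trap it. Yet even if it made up 5% of the solid, the top dose would contain about 12 μg/mL, or roughly 0.15 mM. I would expect substantial toxicity to need many millimolar, and dichloromethane readily escapes from warm medium, so it cannot plausibly explain a 75% fall. The DMSO reaches 1%, but the matched controls account for that.

Plant pigments and reducing phenolics can also interfere with MTT. However, they generally raise the signal, and the extract-only blanks estimate their contribution. They might conceal some activity in the polar fractions, but are unlikely to create this dose-dependent loss in two lines.

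I would conclude that, weight for weight, the dichloromethane fraction is the most active at reducing viable, metabolically active cell mass, and I would take it to chromatography. Cleome's moderately lipophilic terpenoids and methoxylated flavonoids are plausible contributors. Half-maximal inhibition lies below 250 μg/mL, but the result does not distinguish killing from growth arrest or metabolic suppression, and it does not establish selectivity for cancer cells.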